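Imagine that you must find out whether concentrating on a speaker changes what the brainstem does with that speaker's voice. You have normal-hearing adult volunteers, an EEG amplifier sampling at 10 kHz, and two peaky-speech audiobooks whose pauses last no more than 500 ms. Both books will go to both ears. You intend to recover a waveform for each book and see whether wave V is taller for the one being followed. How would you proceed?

Most of you would deconvolve the whole recording and measure the peaks. But each half-second pause draws a strong response from the cortex, and attention changes that response. Deconvolution stretches it into a slow shift that starts well before zero lag and carries on past it. Wave V rides on that shift, so you could credit the brainstem with the cortex's work.

Begin with the design. Everyone hears every passage once attended and once ignored, in counterbalanced order. Balancing narrators will not do, because one reader's stories can give brainstem cross-correlation responses almost twofold apart during passive listening, although the gap may be far smaller.

Filter the continuous EEG from 30 to 2000 Hz with a causal first-order Butterworth. Then epoch it and correct clock drift.

Now comes the crucial step. Search each talker's separate audio for silences longer than 490 ms, and zero the EEG whenever either talker has one. Do not splice anything out. This single masked signal serves for both waveforms.

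Make each regressor by summing modeled auditory nerve firing rates over characteristic frequencies and resampling to 10 kHz. For each condition, the temporal response function is

`TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)]`

X and Y are the spectra of the regressor and masked EEG. The weights b are inverse EEG variances scaled to total one, and you sum and average over trials. Move the result later by your model's latency, which is 2.75 ms here but varies between models.

Confirm that the baselines overlap at negative lags. Only then apply a zero-phase 500 Hz low-pass filter and compare the maxima between 4 and 9 ms.

Expect attention to alter cortical responses without detectably altering wave V. With both voices in both ears, the evidence against enlargement is moderate, so report any null result with its Bayes factor.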